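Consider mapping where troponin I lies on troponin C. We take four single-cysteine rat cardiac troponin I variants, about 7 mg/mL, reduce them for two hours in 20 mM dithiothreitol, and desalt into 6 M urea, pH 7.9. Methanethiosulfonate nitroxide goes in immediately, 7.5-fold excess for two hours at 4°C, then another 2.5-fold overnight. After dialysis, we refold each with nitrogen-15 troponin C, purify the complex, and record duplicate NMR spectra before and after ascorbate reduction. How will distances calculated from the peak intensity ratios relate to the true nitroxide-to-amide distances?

We expect the calculated distances to approximate the true nitroxide-to-amide distances, with lower intensity ratios marking closer residues. This assumes that essentially every complex carries a label. Unlabelled troponin I would refold and purify alongside the labelled protein, contribute unbroadened peaks, and make residues seem too far away. With 30% unlabelled, for example, even an amide touching the nitroxide would keep a ratio of about 0.3.

For that to happen, we would need buried or oxidised cysteines, or too little reagent. Here the cysteine is freshly reduced, exposed in urea, and at a pH where methanethiosulfonates react within minutes. The protein is roughly 0.3 mM, so we add about 3 mM reagent in total. Even if 1% of the dithiothreitol came through desalting, it would consume only about 0.4 mM. Immediate addition leaves little time for disulfide dimers to form, and the second dose has all night to catch remaining thiols. We therefore expect nearly complete labelling. A residual 5% unlabelled would move a true ratio of 0.50 to about 0.525, which the sixth-root dependence turns into a distance error of only 1–2%.

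We can thus take the distances as good estimates, to within a few ångströms, over roughly 13–23 Å. Vanished peaks give upper bounds, unaffected peaks give lower bounds, and mobile segments give averages weighted towards their closest approach. Within those usual limits, our four labels should place troponin I faithfully on troponin C.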